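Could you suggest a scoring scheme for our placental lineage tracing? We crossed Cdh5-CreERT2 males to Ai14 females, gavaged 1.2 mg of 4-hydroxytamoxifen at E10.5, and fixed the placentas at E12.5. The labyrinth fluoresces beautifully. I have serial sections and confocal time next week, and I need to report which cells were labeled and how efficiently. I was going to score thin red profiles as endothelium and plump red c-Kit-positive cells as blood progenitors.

Scoring by color and shape assumes that only endothelium and its progeny recombine, but this driver also labels trophoblast bordering maternal blood. Your thin profiles would include syncytiotrophoblast layer I (SynT-I), and your plump cells would include sinusoidal giant cells, which strongly express c-Kit. Paternal transmission offers no protection, because trophoblast comes from the conceptus.

1. Image tdTomato with MCT1 and MCT4 by confocal microscopy. Expect labeled giant cells, labeled MCT1-positive SynT-I, and unlabeled MCT4-positive SynT-II. Using MCT4 alone would wrongly suggest that trophoblast is spared.
2. Identify endothelium with Endomucin or CD34 on neighboring sections. Most of it should be red.
3. Accept a progenitor only if it has c-Kit, nuclear RUNX, and a position inside a fetal vessel. Expect around 70% to be red, although they need not have arisen locally.
4. For each population, divide red, marker-positive cells by all marker-positive cells. Use length or area for syncytia.

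These expectations rest on sparse evidence, and the completeness of trophoblast labeling is unknown, so report your own fraction for every layer.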